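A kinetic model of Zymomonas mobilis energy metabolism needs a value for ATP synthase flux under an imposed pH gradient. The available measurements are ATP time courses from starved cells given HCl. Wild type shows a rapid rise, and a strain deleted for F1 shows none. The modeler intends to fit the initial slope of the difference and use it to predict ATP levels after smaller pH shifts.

ATP in a cell changes by the sum of everything that makes it, minus everything that consumes it. Subtracting a mock treatment removes background drift, leaving the response to a pulse:

R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.

Use absolute ATP per biomass, with fold changes alongside, because baselines can differ.

Let S be the acid response requiring intact synthase, and B the net response from everything else. Then R(wild type) = S + B(wild type), while R(mutant) = B(mutant). Therefore:

R(wild type) − R(mutant) = S + [B(wild type) − B(mutant)].

The difference equals S only when the bracket vanishes. A starved F1 deletion can lose substrate-level ATP production, making B(mutant) nearly zero whatever B(wild type) is. The fitted flux could then be too high. Nor can B be assumed negligible, since a metabolically competent FO deletion can still respond to acid. Both behaviors are thinly documented and unexplained, so test your own strains. Glucose provides the test because it yields ATP without the synthase.

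The procedure follows:

1. Grow wild type and both deletions near pH 6 with matched aeration. Exclude surviving wild-type alleles, since Zymomonas is polyploid.
2. Starve for about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, containing 2 mM magnesium sulfate.
3. In 10 mM phosphate, give portions of every batch 5 mM glucose, a mock addition, or HCl titrated to lower pH by 3.5 units.
4. Reject as background any mutant whose glucose response is well below wild type.
5. Fit the acid difference using a mutant that passes, and record its residual rise as unexplained. If none passes, leave the parameter undetermined.
6. Check for retained F1 by assaying hydrolysis in washed membranes, including wild type given 100 µM DCCD for 30 minutes. Hydrolysis does not prove synthesis.

Passing the glucose test makes a small bracket plausible without proving it. The parameter remains provisional and cannot establish oxidative phosphorylation during growth.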